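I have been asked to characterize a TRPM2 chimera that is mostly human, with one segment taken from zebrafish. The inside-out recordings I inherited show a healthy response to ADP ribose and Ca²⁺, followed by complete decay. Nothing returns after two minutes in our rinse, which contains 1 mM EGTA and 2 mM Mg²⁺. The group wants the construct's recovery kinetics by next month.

Before I call this construct irreversible, I need to consider what the rinse leaves behind. It will have around a nanomolar of free Ca²⁺. Zebrafish channels recover at that level within seconds, but inactivated human channels seem to hold Ca²⁺ so tightly that they stay stuck. My chimera could have inherited that affinity, in which case these recordings mostly tell me about our buffer.

I therefore need low picomolar Ca²⁺. I will make 10 mM CDTA with 140 mM Na-gluconate and 10 mM PIPES at pH 7.1. Our usual Mg²⁺ has to go, because it would tie up CDTA. ADP ribose stays out too, as it stabilizes the Ca²⁺-bound inactivated channel. Every bath gets 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

Even the human evidence is only qualitative, so I will try matched EGTA and CDTA washes on the same patch, with zebrafish channels as my positive control. If only CDTA restores current, I will use a few 1–2 s pulses to fit recovery against total wash time, allowing an incomplete plateau.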